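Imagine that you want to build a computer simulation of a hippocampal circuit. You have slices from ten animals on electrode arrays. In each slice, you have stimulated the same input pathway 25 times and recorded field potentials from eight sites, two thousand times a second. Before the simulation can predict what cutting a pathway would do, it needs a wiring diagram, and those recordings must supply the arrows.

Every prediction will inherit those arrows, so how do we get them? We use a General Linear Kalman Filter, and we run it 25 times per slice, once for each sweep. For delays up to six milliseconds, take twelve lags, and set both adaptation constants to 0.02. Turn each run's coefficients into squared partial directed coherence, which expresses one sender's share of the influence on a receiver. Only then do you average over sweeps and frequencies.

Why not feed all the sweeps into one fit? At this sampling rate, that fit is nimble enough to track noise. It can match your voltages beautifully while losing the real driver, and you would end up simulating pathways that don't exist. To use it, you would have to downsample or shrink the constants drastically.

Separate fits do peak late, so don't copy their peak times into your simulation as conduction delays. And since these settings are unproven in slices, check that the region receiving your stimulated pathway leads in outflow across animals, and that the arrows persist when you nudge the order and constants.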